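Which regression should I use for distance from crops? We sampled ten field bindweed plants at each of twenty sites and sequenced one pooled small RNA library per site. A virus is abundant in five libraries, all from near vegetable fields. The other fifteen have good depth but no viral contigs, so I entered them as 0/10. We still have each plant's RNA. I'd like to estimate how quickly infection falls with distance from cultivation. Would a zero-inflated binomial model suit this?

You don't yet have infection counts for any model. Those fifteen entries should say "not detected by small RNA sequencing; number infected undetermined," and the five strong libraries each establish only one or more infected plants.

Viral small RNA output depends on host silencing as well as virus abundance. A mostly infected pool can give no contigs despite good depth, so your strong libraries don't demonstrate sensitivity elsewhere. If output differs between field edges and remote sites, you could get a convincing distance effect with identical prevalence everywhere. Zero inflation cannot separate those explanations from these data.

Run RT-PCR on all twenty pools, with primers checked against your assemblies and with positive and negative controls. Sequence the amplicons and re-extract unexpected positives. Then test the ten saved extracts from every pool that amplifies. Report each site's positives over plants tested with a binomial interval, and regress those counts on distance, allowing for variation among sites.

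How often bindweed infections are missed is uncertain. Your fifteen quiet pools are the place to check.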